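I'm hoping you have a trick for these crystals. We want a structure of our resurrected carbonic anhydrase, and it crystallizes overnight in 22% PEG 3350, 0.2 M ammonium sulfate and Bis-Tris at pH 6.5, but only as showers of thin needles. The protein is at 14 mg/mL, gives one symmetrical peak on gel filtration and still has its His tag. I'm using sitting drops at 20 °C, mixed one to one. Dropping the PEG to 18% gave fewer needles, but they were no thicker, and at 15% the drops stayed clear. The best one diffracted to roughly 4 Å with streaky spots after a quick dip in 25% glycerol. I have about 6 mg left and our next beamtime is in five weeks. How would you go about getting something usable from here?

Microseed into 15 to 17% PEG, where crystals should grow with little fresh nucleation. Crush needles in 50 µL of reservoir, dilute tenfold serially to 1:100,000, and add 0.2 µL to 2 µL drops at 7 and 14 mg/mL protein.

If they stay thin, seed into an additive screen and your original sparse matrix screens to find another form. Meanwhile, cleave the tag from 2 mg if you can, since floppy tails can hinder packing, and rescreen by week two.

The streaks could also come from the glycerol dip. Step up to 20% glycerol or ethylene glycol in mother liquor, or grow with 5% present. A room temperature shot will tell you whether cryoprotection is to blame.

If you still only have needles, request a microfocus beam and collect helically.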